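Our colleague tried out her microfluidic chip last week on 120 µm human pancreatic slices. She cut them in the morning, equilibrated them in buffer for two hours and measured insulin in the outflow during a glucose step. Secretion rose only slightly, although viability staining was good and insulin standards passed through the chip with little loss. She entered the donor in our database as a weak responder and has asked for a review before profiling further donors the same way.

Give future slices about 24 hours in well-oxygenated culture before they go on the chip, and mark the existing entry as an unrested measurement. Cutting can temporarily depress glucose-stimulated secretion in viable tissue, whichever instrument reads it. Two hours of equilibration is unlikely to undo that, so this donor may have been mislabeled. The value cannot be corrected by calculation.

For the next preparation, start the clock at cutting, or at receipt if the slices are shipped. Coat 35 mm gas-permeable perfluorocarbon dishes with collagen and fibronectin, since submerged transwells risk adding hypoxia to the injury. Put three slices at most in 1 mL of medium. A suitable recipe is BrainPhys at 5.5 mM final glucose with 2% insulin-free B27, GlutaMAX, glutamate, HEPES, antimicrobials, soybean trypsin inhibitor (100 µg/mL), aprotinin (10 µg/mL) and chymostatin (10 µg/mL). Hold the dishes at 30 °C with humidity and atmospheric oxygen, replacing the medium at intervals of 8–12 hours.

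The following day, preincubate with shaking in 37 °C Krebs buffer containing 3 mM glucose for 60–90 minutes. Mount the slices and flush for another 90 minutes. Conventional chambers take three or four slices at 100 µL/min, but the chip should keep its own validated loading and flow. Sample every minute during 3 mM glucose, 16.7 mM glucose, a return to low glucose and 30 mM KCl.

Express each sample as a multiple of mean basal insulin, and use the area under that curve as the donor's own reference. Require steady basal release and definite glucose and KCl responses, biphasic or otherwise. Review absolute output for leakage, which shrinks the ratio.

The one-day interval has a narrow evidence base, and rested slices may still differ from the living organ. Running consecutive slices on the chip on both days would show her how much the delay matters.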